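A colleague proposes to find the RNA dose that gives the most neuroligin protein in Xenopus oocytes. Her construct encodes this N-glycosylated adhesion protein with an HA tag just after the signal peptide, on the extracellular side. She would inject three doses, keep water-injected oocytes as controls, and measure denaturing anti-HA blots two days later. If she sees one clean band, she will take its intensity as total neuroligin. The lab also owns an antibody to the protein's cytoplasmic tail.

She should blot identical samples with anti-HA and the tail antibody before measuring anything, and keep anti-HA only if the patterns agree.

The reason comes from an M3 muscarinic receptor variant with extracellular HA and CLIP tags. On denaturing blots from HEK293-derived cells, a Roche anti-HA antibody gives a weak, fast band while missing the mature, N-glycosylated form, which is most of that receptor. Whether neuroligin in oocytes behaves this way is an open question. If it does, a clean HA band would represent only part of the protein, and she could end up choosing the dose that builds up the most immature material.

I recommend the following procedure.

1. Prepare lysates from each dose and from water-injected oocytes, using a denaturing preparation suited to neuroligin. Include all the doses, because the balance between forms could change with expression.
2. Load the same samples on duplicate gels. Probe one blot for HA and the other for the tail.
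3. On each blot, count only bands that are absent from the water-injected control.
4. Compare the positions of the bands and their proportions within each lane. Overall brightness can differ simply because the antibodies differ. Look especially for a slower band that is strong with the tail antibody but faint or absent with anti-HA.
5. If bands and proportions match, continue with anti-HA. If anti-HA omits or under-represents a band, use the tail antibody. Moving the tag is another option, but the new construct would need the same comparison.
6. With the chosen antibody, check each specific band for linearity in a dilution series. If they pass, try their background-subtracted sum divided by the loading signal. Otherwise, use an independent assay.

Any specific HA band is enough to show that the RNA is translated. To choose the dose, she should run the paired blots first.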